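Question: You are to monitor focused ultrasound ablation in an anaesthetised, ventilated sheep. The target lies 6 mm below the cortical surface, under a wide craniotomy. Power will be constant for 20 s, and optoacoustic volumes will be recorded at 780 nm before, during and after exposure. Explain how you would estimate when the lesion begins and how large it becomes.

Model answer: Distortion by the skull is the obvious concern, but the craniotomy removes bone from the path.

A subtler difficulty is that the event being detected changes the conditions of detection. An amplitude tracks one variable only while its other contributing factors hold still, and a material undergoing a transformation seldom leaves them so.

Optoacoustic amplitude is proportional to the Grüneisen parameter, absorption and local fluence multiplied together. Heating raises the first, while the extra scattering of coagulated brain probably lowers the last. At this wavelength, the focal signal can crest and sink although heating continues. Waiting for a steeper climb could miss onset altogether, and choosing the largest gain could miss the core.

I would therefore look for where and when the rise is interrupted. After normalising to a 10 s baseline, I would average in 0.5 mm ellipsoidal shells around the focus. The innermost shell's downturn gives the probable onset. Since breathing and pulse can spoil curve fits, I would flag shells that rise and then fall faster than 5% per second during sonication. Evaluating V = (4/3)πhr³ at the inner and outer radii of the outermost flagged shell gives a volume range, where h is the ratio of axial to lateral focal width. That slope threshold has little evidence behind it, and laboratories differ on the downturn itself, so I would confirm that unsonicated regions stay flat and check the flagged extent against histology.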